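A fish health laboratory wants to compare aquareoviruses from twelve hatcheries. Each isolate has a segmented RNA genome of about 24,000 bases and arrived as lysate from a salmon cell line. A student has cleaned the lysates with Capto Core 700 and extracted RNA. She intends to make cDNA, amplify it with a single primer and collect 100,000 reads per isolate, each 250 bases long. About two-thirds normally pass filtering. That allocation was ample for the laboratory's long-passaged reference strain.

**Question 1. Why might her allocation fail?**

The resin captures only molecules below about 700 kDa, so large cellular RNA can travel with the virions and then be amplified. Avian reovirus field isolates prepared this way are typically just 1–5% viral. A culture-adapted reference may do far better and conceal the shortfall.

**Question 2. What should she change?**

She should remove host rRNA before making cDNA. She needs to anneal DNA probes matching salmon 18S, 28S and mitochondrial RNAs, digest with RNase H, destroy the probes with DNase I and purify on beads. In chicken cell preparations, this usually makes most reads viral.

**Question 3. How many reads will give 200× mean depth?**

She needs 200 × 24,000 / (250 × 2/3 × viral fraction). That is about 1.4 million at 2%, 290,000 at 10% and 58,000 at 50%. These shares are unverified in fish cells, so she should provisionally budget for 10% after depletion, then map a few hatchery libraries to salmon and virus to set the final allocation.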